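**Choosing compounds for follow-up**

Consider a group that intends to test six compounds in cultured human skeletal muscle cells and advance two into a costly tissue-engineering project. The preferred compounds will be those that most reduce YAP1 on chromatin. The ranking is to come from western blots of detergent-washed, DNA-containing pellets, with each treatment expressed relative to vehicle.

A ranking of decreases requires a trustworthy vehicle signal. In these cells, RIPA extraction itself clears YAP1 from the pellet, so an active compound and an inactive one can give equally weak bands. Replication cannot restore protein that was poured away. Treating the cells with the cleavable crosslinker DSP before lysis prevents this loss.

At the end of dosing, cover each rinsed 10 cm dish with 6 mL PBS containing 1 mM DSP. Allow 30 minutes at room temperature, followed by a 15-minute quench with 180 µL of 1 M Tris pH 8.0. Leave an extra vehicle dish uncrosslinked as a control.

Lyse in 400 µL of buffer containing 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, with RNase and protease inhibitors. Collect the pellet at 15,000 × g for 10 minutes and give it five 400 µL PBS rinses. Sonicate it in 100 µL of guanidine-free lysis buffer, then incubate with micrococcal nuclease and 2 mM CaCl₂ at 37°C for 30 minutes. Centrifuge at 20,000 × g for 30 minutes, and reduce both supernatant and pellet in sample buffer with DTT. Blot both, because only about half of the retained YAP1 enters the supernatant.

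Retention does not prove binding. Unbound YAP1 could become crosslinked, and mitochondrial and cytoskeletal proteins also reach the extract. Promising compounds therefore need a digest without nuclease and ChIP-qPCR at YAP1 target sites.

Whether a compound drives YAP1 out of the nucleus is a separate question, answered by conventional fractionation. Because nuclear recovery is not consistent across laboratories, verify it by immunofluorescence, with DSP as the first remedy to try if nuclear staining accompanies a soluble band.

Rank the six compounds using crosslinked samples, and advance the best two whose effects hold up by ChIP-qPCR.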